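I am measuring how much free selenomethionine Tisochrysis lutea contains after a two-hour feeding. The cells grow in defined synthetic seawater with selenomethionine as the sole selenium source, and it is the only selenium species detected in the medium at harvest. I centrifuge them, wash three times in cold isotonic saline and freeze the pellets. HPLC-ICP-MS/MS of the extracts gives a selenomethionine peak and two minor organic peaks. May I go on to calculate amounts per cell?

Yes, go ahead with the extracts you have. Saline washing becomes a concern when marine algae are grown with selenite, which can cling to their surfaces and later pass for an intracellular pool. That calls for 25 mM phosphate in each of three centrifugal washes. You supplied only selenomethionine, and selenite appears in neither the medium nor the extracts, so there is no bound selenite to displace and no reason to repeat the harvest with phosphate.

1. Calibrate with selenomethionine standards that bracket your samples, and spike one extract to check the peak assignment and matrix response.
2. Subtract the procedural blank, and make your usual check that the washes have diluted away the feeding medium.
3. Multiply the concentration by the extract volume and any dilution factor.
4. Divide by the number of cells extracted, allowing for cells lost during washing.

Report the mean and spread across independent cultures, and state whether masses refer to selenium or to the whole compound. List the two minor peaks as unidentified.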